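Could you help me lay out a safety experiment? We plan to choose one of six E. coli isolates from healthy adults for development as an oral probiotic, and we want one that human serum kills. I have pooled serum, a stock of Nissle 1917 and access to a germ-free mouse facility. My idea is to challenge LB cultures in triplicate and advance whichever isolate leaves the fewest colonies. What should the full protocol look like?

The change that matters most is to grow each isolate in a second medium. Nissle is very susceptible to human serum after LB, but after M9 glucose it multiplies dozens of times over in three hours. Uncultured Nissle from the feces of mono-colonized mice resists too. Ranking on LB alone could therefore put a strain that can thrive in serum at the top of your list.

1. Inoculate all six isolates and Nissle into LB and into M9 with 0.5% glucose and 1 mM thiamine. In triplicate, that makes 42 cultures. Shake them for 24 hours at 37 °C.

2. Wash the cells in PBS and adjust each suspension to 2 × 10⁷ cells/mL.

3. Add 25 µL of suspension to 75 µL of pooled human serum, and plate dilutions at once for the starting count.

4. Incubate without shaking for three hours at 37 °C and plate again. Divide the final count by the starting count, and report ratios above one as growth.

5. Read Nissle first. It should be killed after LB and multiply after M9. If it does not reverse, check serum activity, inoculum and medium before trusting any killing in the run.

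6. Flag every isolate that survives after either medium as potentially serum resistant. Thorough killing after LB does not cancel survival after M9.

7. To confirm your preferred isolate, colonize germ-free mice with it alone for five days. Suspend their feces, remove debris with a slow spin and put the bacteria through the same assay without culturing them. You can store these cells at −80 °C in PBS with 20% glycerol and 0.1% cysteine. This step is useful because M9 is not a general substitute for the gut.

Advance an isolate that is killed after both media and as fecal cells, in runs where Nissle reverses.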